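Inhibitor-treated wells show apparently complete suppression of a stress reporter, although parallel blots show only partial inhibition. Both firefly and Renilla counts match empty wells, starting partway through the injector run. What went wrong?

Most likely the injector stopped delivering substrate, because the reagent ran low, the line drew air or the tip blocked. Real pathway inhibition should leave Renilla well above background. Those wells are missing data, and the partial inhibition on your blots is the better estimate.

Plot raw counts in injection order. If everything after one point is blank, including vehicle wells, the inhibitor isn't responsible.

- Check the well volumes. Low volume confirms failed delivery. Inspect the bottles and inlet tubing, flush both lines, and test dispensing by weighing water.
- If volumes are normal, add fresh substrate by hand to leftover lysate. Good signal points to a reagent or reader problem, such as a wrong refill.
- If that is also blank, look for a skipped seeding, transfection or lysis step. Toxicity is only plausible if the loss follows treatment rather than injection order.

You may be able to rescue wells that received neither reagent by adding them manually. Any that received the stop reagent need fresh lysate, because it quenches firefly.

For the repeat, load enough reagent for all wells plus the priming volume and about 20% extra, secure the tubing at the bottom of each bottle, and prime until bubble-free. Spread vehicle and inhibitor wells across the run, with stressed controls first and last, and check raw counts before calculating ratios.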